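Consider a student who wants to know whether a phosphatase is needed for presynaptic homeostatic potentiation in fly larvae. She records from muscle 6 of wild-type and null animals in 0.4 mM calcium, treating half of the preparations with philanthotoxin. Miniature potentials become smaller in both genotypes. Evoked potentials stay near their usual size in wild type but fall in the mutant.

These observations establish a defect at 0.4 mM only. A synapse may induce potentiation but be unable to express it in low calcium, so even a total block can disappear under physiological conditions.

The decisive next step is to repeat all four groups at 1.5 mM calcium with magnesium fixed. Two-electrode voltage clamp avoids the nonlinear summation of large potentials. Quantal content is mean evoked current divided by mean miniature current, and each genotype is judged against its own untreated group. Complete compensation doubles this ratio when miniatures halve.

Should the mutant recover, the student locates the transition with intermediate concentrations. She also applies the blocker at 0.3 mM, raises calcium to 1.5 mM and records at once, before much new induction can occur. Full compensation then suggests intact induction with calcium-sensitive expression, which she can cross-check in a GluRIIA background.

Some mutants never recover. If hers fails at every concentration while wild type compensates, the phosphatase is required over that range, at a stage still to be determined.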